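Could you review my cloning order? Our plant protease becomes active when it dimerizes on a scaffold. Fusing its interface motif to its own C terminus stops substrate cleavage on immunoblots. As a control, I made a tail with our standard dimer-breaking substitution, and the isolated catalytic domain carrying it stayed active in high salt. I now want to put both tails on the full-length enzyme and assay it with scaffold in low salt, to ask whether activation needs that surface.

Add a scrambled tail to the order, and make it your main control. Keep the linker and amino acid composition, but shift the key contact residues out of register.

Your mutant tail has passed only with one protein form in one buffer. It faces an undamaged site at high local concentration and may retain enough affinity to shut down the full-length enzyme completely. Do not count on the scaffold to dislodge it. The tail imitates the partner, so conditions that favor the partner may favor the tail as well.

Assay unfused, native-tail and scrambled-tail full-length enzymes at equal concentrations, with your scaffold and low-salt buffer. Call the block specific if the native tail inhibits and the scramble matches unfused enzyme. Inhibition by the point mutant would then suggest residual binding. If the scramble inhibits, test a second scramble and a linker-only fusion.

This behavior has been inferred from just one protein, so check your controls whenever conditions change. A specific block implicates the surface, but the excluded partner could be either another protease or the scaffold.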